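You might dismiss a binding partner because it barely registers against a fragment of beta-spectrin lacking the first domain. You'd be wrong. Remove one more helix and the signal in a yeast interaction assay becomes strong, probably because that helix covered the site. Taking away more can give you more activity.

Now consider a choice in bacterial genetics.

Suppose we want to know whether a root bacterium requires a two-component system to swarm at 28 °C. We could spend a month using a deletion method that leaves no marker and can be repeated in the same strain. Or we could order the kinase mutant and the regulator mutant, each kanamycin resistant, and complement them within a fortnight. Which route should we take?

Notice that both catalogue strains stop partway, and whatever an incomplete removal spares may suppress the activity you're measuring. Our obstructing helix would be an entire protein, the kinase or regulator left alone. It possibly interferes through stray phosphate transfer, although that is unproven and the evidence comes from one system. We could see two poor swarmers and declare an unnecessary system essential.

So take the month, because that route lets you remove both genes cleanly. A double mutant can swarm normally even when both singles fail. Complementing the singles won't warn you, since it also reunites the pair. Make all three deletions in frame, plate them alongside the wild type, and claim a requirement only if the double is impaired and recovers with both genes at near-native expression.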